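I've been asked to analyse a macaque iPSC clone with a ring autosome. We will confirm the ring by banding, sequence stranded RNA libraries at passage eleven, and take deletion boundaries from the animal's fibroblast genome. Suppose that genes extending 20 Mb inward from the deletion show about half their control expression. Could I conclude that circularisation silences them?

Silencing means that the DNA is present but quiet, and my evidence for its presence would predate many rounds of copying a circle. Rings can shrink along the way, probably when exchanges between sister chromatids lead to breakage. Human iPSCs can lose long stretches even with stable donor fibroblasts and a ring in each metaphase. I suspect macaque cells could too.

A fresh deletion would give exactly this halving, and I would be reporting regulation of genes that had gone. Expression from just one allele would fit either explanation.

So I need this clone's copy number at passage eleven, which neither banding nor the fibroblast genome supplies. I'll reserve half the RNA harvest for DNA, and compare sequencing depth and heterozygosity with the fibroblasts. One copy would indicate loss, and an intermediate value a mixed culture. I'll pursue silencing only if that interval retains two copies and both parental alleles.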